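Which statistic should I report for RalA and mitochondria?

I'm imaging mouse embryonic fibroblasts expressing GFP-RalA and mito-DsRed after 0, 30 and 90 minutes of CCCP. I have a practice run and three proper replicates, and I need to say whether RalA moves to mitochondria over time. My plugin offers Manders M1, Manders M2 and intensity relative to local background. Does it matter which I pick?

Draw line profiles across mitochondria at each time, and measure proximity if the green peaks sit beside the red ones. After CCCP, Ral tends to form neighboring puncta. Both Manders coefficients can miss these, and the background option can run backward because the puncta brighten the reference ring. Overlap is fine only if the peaks match.

For proximity, turn each channel into a mask using median and top-hat filters and a threshold. Move a square across the image, recording red pixels (m), green pixels (p) and pixels of either color (u). Compute min(m/p, p/m) × (m + p)/(2u) wherever both colors occur, average those values, and compare replicate means across all times. Lock the square's size using your practice controls. At 63×, 64 pixels is a reasonable candidate, depending on pixel size.

The index is not widely tested, so try several thresholds and watch how many squares drop out. CCCP also crowds mitochondria near the nucleus, so check that real puncta lie closer than puncta shuffled within that region. Describe any increase as accumulation near mitochondria.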